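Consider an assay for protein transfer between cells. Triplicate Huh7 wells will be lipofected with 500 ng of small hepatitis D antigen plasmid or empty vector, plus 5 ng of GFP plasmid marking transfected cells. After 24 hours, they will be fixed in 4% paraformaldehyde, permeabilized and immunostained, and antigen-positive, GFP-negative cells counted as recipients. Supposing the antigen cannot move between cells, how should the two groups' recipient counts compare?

With no transfer, one might expect both groups to have almost no recipients. That requires every cell making detectable antigen to make detectable GFP as well, so we need to ask how reliably the marker follows the antigen plasmid.

Co-transfected plasmids usually enter the same cells because they are packaged in the same lipid complexes. Here, however, the GFP plasmid is outnumbered roughly a hundred to one, assuming similar sizes. Although a cell may take up many plasmids, only a small fraction reach the nucleus and are expressed. As a rough illustration, a cell with 50 active plasmids would average half a GFP plasmid, giving it about a 60% chance of having none if they assort randomly. Even with 200 active copies, that chance would be roughly 14%.

Detection widens the gap. Delta antigen concentrates in the nucleus and its signal is amplified by antibody staining, whereas GFP from one or two templates is spread through the cell and may fall below threshold at 24 hours. Heavily transfected cells will be double positive, but many modestly transfected cells will show antigen alone.

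The empty-vector wells cannot reveal this error. They also contain transfected cells without visible GFP, but those cells have no antigen and are never counted. These wells measure only background staining.

A better test would express antigen and marker from one transcript, or mix washed, transfected donors with separately labelled cells that were never exposed to the transfection mixture. Co-transfecting 500 ng of a tagged nuclear protein known to stay in its own cell would show the size of the error in the present design.

Even with no movement between cells, the antigen wells should give substantially more apparent recipients than the empty-vector wells, which should be near zero. The excess would be directly transfected cells that the GFP marker missed.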